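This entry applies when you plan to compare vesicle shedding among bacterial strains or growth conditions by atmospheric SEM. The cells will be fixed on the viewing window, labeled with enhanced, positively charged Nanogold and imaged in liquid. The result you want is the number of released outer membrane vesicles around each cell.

1. Don't judge vesicle visibility by cell sharpness. In *Flavobacterium johnsoniae*, gold gives crisp cells while released vesicles remain indistinct.
2. After gold, apply the whole modified NCMIR counterstain in a fume hood: osmium with ferricyanide, thiocarbohydrazide, osmium again, overnight uranyl acetate, then lead citrate. This makes that species' vesicles countable.
3. Image a vesicle-rich strain both ways, since other species may differ. Stain plain medium too, to recognize precipitates.
4. If vesicles emerge only with counterstain and the medium is clean, count only counterstained samples.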